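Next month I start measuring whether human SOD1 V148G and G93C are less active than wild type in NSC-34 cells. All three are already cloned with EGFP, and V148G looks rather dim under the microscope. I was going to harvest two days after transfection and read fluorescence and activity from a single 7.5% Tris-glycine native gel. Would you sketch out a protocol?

Spend the time before you start moving the inserts into a tdTomato vector. Your gel will not adequately resolve EGFP fusions from the mouse SOD1 in NSC-34, and that extra activity could particularly disguise a defect in your dim V148G. Keep the green constructs for imaging and SDS-gel immunoblots.

1. Transfect the tdTomato constructs, adding inactive G85R-tdTomato and an untransfected well.
2. At 48 hours, lyse in cold 100 mM Tris, pH 7.5, with 0.1% Triton X-100 and protease inhibitors, then spin out debris.
3. Use a 4.5% stack and 7.5% resolving gel, both at pH 8.8. Run at 4°C for 30 minutes at 60 V and 2.5 hours at 125 V, including dilutions to establish linearity.
4. Capture fluorescence, then develop with NBT/riboflavin.
5. Inspect both controls, because tdTomato's advantage has only been judged qualitatively in one system. Clearing at fusion positions means the percentage or run length needs adjusting.
6. Total the background-subtracted clearing over fusion monomers, dimers, and oligomers, divide by their fluorescence, and scale to wild type.

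Report this as activity per soluble fusion, which also reflects copper loading.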